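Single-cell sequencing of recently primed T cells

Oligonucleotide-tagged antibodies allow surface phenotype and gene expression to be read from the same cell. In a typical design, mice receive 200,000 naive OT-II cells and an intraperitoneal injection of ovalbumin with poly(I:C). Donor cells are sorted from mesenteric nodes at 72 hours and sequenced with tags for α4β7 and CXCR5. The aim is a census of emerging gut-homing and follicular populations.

Include separately hashtagged recipients of 5,000, 50,000 and 200,000 cells, harvested on days 3 and 5. A generous input fills the sorter's collection tube but overrepresents α4β7+ cells at the earlier harvest, the opposite of what rivalry during priming predicts. Measure this surplus as each larger input's positive percentage minus that of the smallest. It should vanish by the later harvest, while CXCR5+ frequency and relative egress are not detectably sensitive to input. Base the early census on the smallest transfer. Other receptors and regimens need their own dose series, because generality is unproven.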